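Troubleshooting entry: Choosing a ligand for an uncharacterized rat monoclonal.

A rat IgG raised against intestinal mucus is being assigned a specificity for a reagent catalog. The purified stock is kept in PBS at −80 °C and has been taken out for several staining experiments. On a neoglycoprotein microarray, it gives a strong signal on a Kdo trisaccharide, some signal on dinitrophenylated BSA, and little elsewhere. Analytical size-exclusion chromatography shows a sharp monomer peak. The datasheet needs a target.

Listing this clone as anti-Kdo could put a storage artifact in the catalog. Both positive spots attract IgG damaged by freezing in plain buffer, and a monomer peak cannot exclude that damage. Prepare fresh antibody and keep some unfrozen. Before freezing the rest in single-use aliquots, add one volume of 1 M trehalose to four of antibody. Do not expect this to rescue the old stock. Run both new samples beside an identically handled protein-specific IgG, watching those two spots. Assign Kdo only if binding persists in fresh material, is absent from the control and is independently confirmed.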